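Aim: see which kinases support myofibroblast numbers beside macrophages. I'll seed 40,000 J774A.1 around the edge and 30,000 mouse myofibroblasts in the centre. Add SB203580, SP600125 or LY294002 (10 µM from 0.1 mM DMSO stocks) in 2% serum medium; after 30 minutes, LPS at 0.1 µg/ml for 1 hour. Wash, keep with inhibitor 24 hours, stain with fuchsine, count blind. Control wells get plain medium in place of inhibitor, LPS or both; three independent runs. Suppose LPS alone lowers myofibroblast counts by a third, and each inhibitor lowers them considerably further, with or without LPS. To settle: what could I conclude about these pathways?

Consider what a myofibroblast meets when the inhibitor goes in. Getting 10 µM from a 0.1 mM stock is a tenfold dilution, so the cell is suddenly in 10% DMSO, about 1.4 M, as in freezing medium. It loses water within seconds, then reswells as solvent enters. By the time LPS arrives, its membranes and cytoskeleton are disturbed, as are those of the macrophages meant to respond. The wash brings another osmotic swing, followed by 24 hours in the same solvent at 37 °C. Many cells will stop dividing, round up or die, and be lost during staining.

Could that account for a large fall in counts? Easily. Most lines tolerate roughly 0.1 to 0.5% DMSO for a day, and a few percent is often harmful. Your plain-medium controls never experience it, so drug and solvent effects are inseparable. Three different inhibitors all lowering counts, regardless of LPS, is just what shared solvent toxicity would produce.

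You could therefore conclude nothing about p38, JNK or PI3K, as the extra loss is most likely due to DMSO. The one-third reduction with LPS alone stands, because those wells had no solvent. Check that the stocks really are 0.1 mM and, if so, remake them at 10 mM, dilute 1:1,000, and match 0.1% DMSO in every control. Include myofibroblast-only wells to see whether any remaining inhibitor effect needs the macrophages.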